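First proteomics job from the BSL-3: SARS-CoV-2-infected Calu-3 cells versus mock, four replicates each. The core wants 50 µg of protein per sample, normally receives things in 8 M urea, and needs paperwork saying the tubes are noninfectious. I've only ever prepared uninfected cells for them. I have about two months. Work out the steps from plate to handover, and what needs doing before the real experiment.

I'd use SDS and heat, then S-Trap cleanup. Urea alone isn't dependable for inactivation, and heating it carbamylates proteins.

1. This week, ask biosafety for an approved method and release requirements, and confirm the core accepts SDS.
2. Pilot uninfected cells. One six-well-plate well should exceed 50 µg. Expand Calu-3 early, as they grow slowly.
3. Wash with PBS, lyse in 200 µL of 5% SDS, 50 mM TEAB, and heat in screw-cap tubes at 95°C for 10 minutes. Don't skip the heat, as even strong denaturants may leave cell lysates infectious.
4. By week six, validate on worst-case infected Calu-3 cells, since free virus can be easier to inactivate. Include detergent removal, blind passages, and positive, cytotoxicity and spike controls.
5. After approval, process all eight identically, disinfect tubes out, sonicate and quantify by BCA.
6. Deliver 50 µg each, frozen, with the signed inactivation certificate and buffer composition.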